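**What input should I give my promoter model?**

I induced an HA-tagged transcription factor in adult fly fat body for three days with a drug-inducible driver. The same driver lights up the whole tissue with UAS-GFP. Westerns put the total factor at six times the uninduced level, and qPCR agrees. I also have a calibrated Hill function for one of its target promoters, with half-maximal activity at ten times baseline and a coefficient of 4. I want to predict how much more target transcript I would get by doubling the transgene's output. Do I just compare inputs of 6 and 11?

**Best answer**

First find out how many cells contain the induced factor. GFP tells you where the driver works, but another protein can accumulate in only a minority of those cells. Blots and qPCR both average over cells, so their agreement cannot settle this.

1. Stain for HA in induced and uninduced fat body, using the same age, drug dose and timing as for your blots.
2. Find cells with DAPI so that negatives count too. Measure each cell's HA intensity, subtracting background and avoiding saturation.
3. Plot the distribution. If all cells move up together, use 6 as planned. Otherwise, set a cutoff from the uninduced tissue and score the responding fraction, f, in each fly.
4. Calculate the responders' level as R = [B − (1 − f)r]/f, where B is the bulk protein ratio and r is the other cells' level relative to baseline. If those are unchanged, R = 1 + (B − 1)/f. This assumes similar cell sizes and baselines. Missed weak induction makes R too high, while unresponsive tissue in the dissection makes it too low.
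5. Bootstrap over biological replicates and try several cutoffs. Compare R with staining for the total factor, allowing for differences between nuclear and whole-cell protein.
6. Apply your Hill function, H, to each population, then average: output = fH(R) + (1 − f)H(r).

This could reverse your decision. With uniform expression, going from 6 to 11 raises activity from about 11% to 59% of maximum. If f were 0.2, however, responders would already sit at 26 times baseline, nearly saturating the promoter. Doubling their transgene output would add almost nothing unless more cells began responding, so measure f again at the higher dose.

The evidence for such patchiness is narrow, and its frequency is unknown. If you cannot stain, call 6 a tissue average and show predictions across plausible values of f.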